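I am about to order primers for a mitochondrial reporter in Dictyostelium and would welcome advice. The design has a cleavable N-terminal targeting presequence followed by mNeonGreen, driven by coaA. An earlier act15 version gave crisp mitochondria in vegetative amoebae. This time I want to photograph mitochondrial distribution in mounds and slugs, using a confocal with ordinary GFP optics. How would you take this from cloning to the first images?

Replace mNeonGreen with Achilles before you order those primers. Your presequence has to lead, which forces the fluorophore to the end of the protein. With nothing attached to its C-terminus, mNeonGreen is liable to go mostly dark in slugs despite looking excellent in vegetative cells. Swapping the order would spoil your targeting, so changing the fluorophore is the practical route.

Build presequence, linker, Achilles, stop. Your 488 nm line and GFP emission filter will serve. Keep coaA for its more even expression, although it offers mNeonGreen no protection.

The evidence is narrow, other groups' experience varies, and I cannot say whether import into mitochondria changes the outcome. Make the coaA mNeonGreen version as well and find out. Using identical acquisition settings, record vegetative cells and the anterior and posterior of ten or so fully labeled slugs for each. Subtract background, then compare the constructs by their ratio of median slug to median vegetative brightness.

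Finally, use an independent mitochondrial marker to establish that the bright spots are organelles, since aggregates can look similar.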